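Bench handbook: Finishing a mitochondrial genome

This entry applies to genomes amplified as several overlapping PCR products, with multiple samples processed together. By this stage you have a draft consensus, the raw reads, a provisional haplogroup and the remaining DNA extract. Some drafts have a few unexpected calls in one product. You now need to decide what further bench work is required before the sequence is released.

When one fragment disagrees with the others, retest both it and the majority from the original extract. The odd fragment is usually the foreign one, but it may be the only correct one, so reproducing it cannot validate the genome.

1. List differences from the reference and find the best-fitting lineage. Record extra variants and missing markers, since a swap produces both.

2. Seek a second lineage explaining the discrepancies, including among our other samples. Because mtDNA does not recombine, a switch at fragment boundaries suggests a mix-up.

3. Weight the conflicts, since frequently mutating sites prove little. Coding transversions and indels score 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Exclude private variants, sum against each lineage, and keep the smaller total. Investigate from 3, and strongly suspect a mosaic from 6. Low scores cannot exclude swaps involving short fragments, close relatives or poorly known lineages.

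4. **Re-amplify and sequence the whole odd fragment with its overlaps, and at least one majority fragment at distinguishing sites.** Old PCR products would preserve a swap, so use the extract. If DNA allows, test every fragment, as several may have been exchanged.

5. Classify each new fragment independently, because either side may change. If the odd one now matches the confirmed majority, replace it whole. If it reproduces and the majority changes, resequence everything. If both reproduce and fit one lineage, accept the private variants. If two lineages remain, investigate contamination or nuclear copies.

6. Verify expected markers and raw-read agreement in overlaps. Never patch single sites, which can hide a larger exchange. Search the batch for the donor, including near-identical genomes, and check whether the swap went both ways.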